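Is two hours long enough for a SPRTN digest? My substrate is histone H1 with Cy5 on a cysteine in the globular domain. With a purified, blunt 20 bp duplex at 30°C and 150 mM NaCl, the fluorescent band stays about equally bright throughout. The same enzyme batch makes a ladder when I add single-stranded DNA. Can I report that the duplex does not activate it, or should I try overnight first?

Move the dye before extending the incubation. Duplexes like yours activate SPRTN mainly to trim about 2 kDa off H1's C-terminus. Trimmed H1 keeps your internal label and can overlap the uncut band, while your ladder only proves that deeper cuts are visible.

Put the sole Cy5 on a cysteine at the C-terminal tip and remove leftover dye. Repeat the time course on a Tris-Tricine gel, keep the front on, and image whole lanes before staining. A tiny peptide accumulating beyond the no-DNA and no-enzyme controls, as the main band dims, means activation.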